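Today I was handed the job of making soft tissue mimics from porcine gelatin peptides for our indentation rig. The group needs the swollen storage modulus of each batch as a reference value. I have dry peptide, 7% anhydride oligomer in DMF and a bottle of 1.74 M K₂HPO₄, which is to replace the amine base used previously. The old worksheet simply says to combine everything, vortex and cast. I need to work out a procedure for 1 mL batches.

My first thought is to swap the bottles and keep the worksheet. But phosphate this concentrated forms a white precipitate when it hits gelatin peptide, most likely through local salting out. It goes back into solution with mixing. If the oligomer is there already, though, I will be cross-linking a patchy mixture, and my reference values will come out low.

Could I put the phosphate in at the end? I have no direct test of that, but the solid would still be dissolving during the reaction. Using less is no answer either, because I need the base to keep the amines unprotonated. The cloudiness has to come and go before any oligomer enters.

1. I will make the peptide up at 33.3% (w/v) and have the moulds waiting.
2. To 450 µL of it, I will add 50 µL of the phosphate, giving 30% peptide and 174 mM K₂HPO₄.
3. I will mix hard for a full 30 s, inspect the tube against the light and continue until it is entirely clear. This is the step that matters most. I cannot assume that every gelatin clears, so I will try ours before committing any oligomer.
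4. I will then add 500 µL of oligomer and start the clock. The final concentrations will be 15% peptide and 87 mM phosphate.
5. After 5 s on the vortexer, I will fill the mould at once.
6. I will budget about triple the old setting time, and use a time sweep to choose my actual pouring and curing times.
7. After washing, I will measure swollen modulus, water content and salt-corrected dry mass alongside controls made with the old base.

I expect similar properties, but the evidence behind this procedure is slim, so those controls are worth making. I will note the clarity of each premix, since that is the first thing to revisit if a batch turns out soft.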